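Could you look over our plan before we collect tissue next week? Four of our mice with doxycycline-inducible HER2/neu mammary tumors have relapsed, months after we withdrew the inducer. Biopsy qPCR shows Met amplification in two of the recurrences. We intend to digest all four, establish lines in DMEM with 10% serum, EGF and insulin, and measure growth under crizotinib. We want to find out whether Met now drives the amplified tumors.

Make one change before plating: add 250 ng/mL recombinant HGF, the ligand for Met. Amplified cells can still require it, even in your rich medium. Without it they may stall or be outgrown, and a vehicle control that hardly expands makes an effective inhibitor look useless.

1. Leave out doxycycline, maintain HGF continuously, and carry a smaller unsupplemented culture of each tumor.
2. Check early passages against the original Met copy number. Bank cells, then find the lowest HGF dose that preserves growth and amplification.
3. Give all four lines vehicle or 500 nM crizotinib for three days, each with and without HGF.
4. Compute log2(final count/starting count), and judge the drug against vehicle in the same medium. Never call resistance where that control failed to grow.
5. Confirm that HGF raises phospho-Met and crizotinib lowers it.

Ligand-dependent lines should gain growth from HGF and lose that gain under drug. Direct evidence is slim and other groups' findings vary, so check each line, and stop supplementing any that prove ligand-independent.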